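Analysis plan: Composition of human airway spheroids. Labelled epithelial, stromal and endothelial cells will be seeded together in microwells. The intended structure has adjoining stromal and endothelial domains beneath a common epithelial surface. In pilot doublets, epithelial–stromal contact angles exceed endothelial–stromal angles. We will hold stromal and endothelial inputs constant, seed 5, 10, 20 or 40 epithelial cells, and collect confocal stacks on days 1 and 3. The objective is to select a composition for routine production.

A quick ranking by epithelial continuity could award first place to spheroids that have lost the contact we need. The doublets suggest that epithelium binds stroma more strongly than endothelium does. At high numbers it could therefore seal off the stromal cluster alone, giving a flawless layer with endothelium outside. Scarce epithelium would leave attachment space despite identical adhesion preferences.

The primary outcome will be the fraction of all spheroids with both direct stromal–endothelial contact and epithelium around the two domains on day 3. We will separately count enclosure of stroma alone, incomplete coverage and split domains.

On day 1, partial coverage will be treated as a possible normal intermediate. Complete enclosure of stroma will flag a potentially excessive dose. We will select the dose with the best primary outcome across independent seedings, and repeat the series if stromal number or cell size changes.

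This expectation is borrowed from mouse embryo models, where evidence is limited and inconsistent across groups. We will test it by plotting stromal-only enclosure against epithelial input. A flat trend would argue against the effect within this range.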